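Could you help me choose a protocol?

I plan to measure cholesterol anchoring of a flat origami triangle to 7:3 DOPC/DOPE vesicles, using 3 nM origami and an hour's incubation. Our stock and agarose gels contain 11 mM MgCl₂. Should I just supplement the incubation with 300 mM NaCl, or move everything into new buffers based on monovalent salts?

Your first route keeps a stabiliser at millions of times the origami concentration. Anything that plentiful can turn a slight side interaction into a large effect. Plant microscopists meet this when a salty wash leaves certain antibodies labelling faintly, probably by loosening their grip, so that the target looks scarce.

Your error would go the other way. Magnesium can link DNA to zwitterionic headgroups, and you would credit that binding to cholesterol. Extra sodium is no guarantee, because it disperses in the wells while the running buffer supplies magnesium.

So change the buffers, leaving magnesium out of the origami, vesicles, gel and tank. Exchange into 50 mM HEPES, 500 mM NaCl, pH 7.6, with five centrifugal filter washes, and make the vesicles in it too. Origami can stay folded there, but image yours. Run in ice-cold, magnesium-free 0.5× TAE. Not every lab sees the artifact, so check anchor-free triangles at your highest lipid concentration in both the old and new conditions.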